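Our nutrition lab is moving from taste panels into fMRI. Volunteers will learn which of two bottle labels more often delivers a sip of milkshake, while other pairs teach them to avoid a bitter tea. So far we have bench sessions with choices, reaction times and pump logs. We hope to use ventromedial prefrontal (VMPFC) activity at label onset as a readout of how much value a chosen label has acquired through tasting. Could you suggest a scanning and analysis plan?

Your most important change is to measure how sure people are of each choice. Labels that acquire value also get picked more confidently, and VMPFC activity varies with confidence, so your readout could reflect either. Your current logs cannot separate them.

1. Display the labels for 1.5–3.5 seconds, wait a jittered interval, and only then show which button selects which.
2. Before every sip, ask for the probability, from 50% to 100%, that the better label was selected. Start the cursor at a random, logged position.
3. Make honesty pay. For randomly sampled trials, draw r from 50% to 100%. Ratings of at least r earn a bonus if the choice was correct, and lower ratings earn it with probability r.
4. Fit plain Q-learning and variants with context-relative outcomes and different rates for confirming and disconfirming feedback. Verify that the best recreates your learning curves, or value will be handicapped.
5. Include label, response, rating and sip events in your GLM. Give the last three response side, cursor displacement and prediction error as their respective modulators.
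6. Look for the conventional effect using chosen value (Qc), unchosen value (Qu) and any context value at label onset.
7. Run the main test, with Qc and confidence jointly modulating a single label regressor and no serial orthogonalisation. Z-score each within volunteer and run, across milkshake and tea trials together. This puts them on one scale while preserving differences between conditions.
8. Using an independent VMPFC mask, test both coefficients against zero, then against each other with a paired t-test. Your readout shows value beyond confidence only if Qc holds up.
9. Examine how strongly the two correlate, since overlap costs precision. Repeat with separate milkshake and tea regressors, and test |Qc − Qu| and the preceding rating as further predictors.

Which account fits VMPFC best remains unsettled. It may carry both signals, and ratings may simply be the better gauge of value. Asking could also alter its activity, which you can explore with additional unrated runs.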